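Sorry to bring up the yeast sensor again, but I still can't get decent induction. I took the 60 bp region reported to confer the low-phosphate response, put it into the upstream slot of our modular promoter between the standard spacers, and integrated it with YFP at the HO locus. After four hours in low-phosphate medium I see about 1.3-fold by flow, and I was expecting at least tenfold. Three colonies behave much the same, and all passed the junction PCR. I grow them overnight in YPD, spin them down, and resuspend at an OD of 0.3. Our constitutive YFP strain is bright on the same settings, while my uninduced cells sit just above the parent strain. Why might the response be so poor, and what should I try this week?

My first suspect is that the cells aren't starved yet. Unwashed YPD cultures carry over phosphate, and stored polyphosphate delays the response.

1. Fix the induction first. Grow cells to mid-log in defined high-phosphate medium, wash twice in phosphate-free medium, and resuspend at OD 0.1 with either no phosphate or 10 mM. Check that your nitrogen base is phosphate-free, and replace the missing potassium with KCl. Read at 0, 4, 8 and about 20 hours, allowing for YFP maturation.
2. The fragment may not work in this context. Check that it includes the Pho4 sites and neighboring Pho2 sites, and sequence the integrated promoter, since junction PCR won't reveal mutations. Then try two or three copies, or move it nearer the core promoter. If that fails, swap the standard spacers for its native flanks, since an element that works alone may not work between foreign sequences.
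3. The host may respond poorly. Check its genotype for PHO pathway mutations, and move the reporter into a known responsive strain if needed.

To distinguish these this week, measure native PHO5 or PHO84 induction by RT-qPCR in the same cultures, or use an acid phosphatase assay. Strong native induction with flat YFP implicates the construct, whereas no induction of either points to the medium or host.

If the short element remains weak, use the full PHO84 promoter, which generally responds earlier and to milder starvation than PHO5.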